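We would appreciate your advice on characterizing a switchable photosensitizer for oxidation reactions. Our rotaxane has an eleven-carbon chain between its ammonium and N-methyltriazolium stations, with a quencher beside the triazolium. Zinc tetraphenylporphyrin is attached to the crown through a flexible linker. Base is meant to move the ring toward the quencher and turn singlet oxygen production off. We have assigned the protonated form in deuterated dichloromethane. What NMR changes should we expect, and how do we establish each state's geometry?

The usual approach is to draw the thread extended and borrow shifts from plain shuttles, but that ignores how far your porphyrin can reach. Electrostatics and π-stacking probably make the protonated dication the tighter fold, with the porphyrin already shielding the vacant triazolium. Shuttling disrupts this contact, so expect N–CH₃ to move about 0.6 ppm downfield, although plain shuttles move upfield.

1. Build a model of each state and see what the porphyrin can touch. Eleven carbons do not guarantee separation from the triazolium or quencher.

2. Add base and locate the ring without using the methyl. Look for changes near +1.5 ppm at the triazolium C–H, +0.7 ppm at its adjacent CH₂, and −1.2 ppm at the CH₂ groups around the ammonium. If these agree, the ring has moved.

3. Switch a porphyrin-free analogue under identical conditions. An upfield methyl there implicates the porphyrin. In your own compound, changes of 0.1–0.4 ppm far from both stations also suggest folding.

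4. Run repeated conformer searches on both states, for example with CREST and GFN-xTB. Retain closed, half-open and open structures, sorting them by solvent-accessible surface area and contacts at zinc.

5. Rank them by G = E(gas, DFT) + G(thermal) + ΔG(solvation), since the last two terms can change the order. Calculate weights as exp(−ΔG/RT), using energies relative to each state's best conformer, and normalize them to obtain populations. Check that the populated structures explain the methyl shift.

6. Measure singlet oxygen in both states before labeling either one as off. Folding may quench the protonated form, so base could turn production on. With a very short spacer, both states could stay quenched.

The evidence covers a narrow family of compounds, and the mechanism relies mainly on implicit-solvent calculations. Put more confidence in the downfield direction than in its size or explanation.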